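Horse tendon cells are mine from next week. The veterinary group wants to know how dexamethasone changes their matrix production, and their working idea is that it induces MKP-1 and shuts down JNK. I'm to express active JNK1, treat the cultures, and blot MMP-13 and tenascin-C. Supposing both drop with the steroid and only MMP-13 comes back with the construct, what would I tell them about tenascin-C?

I'd tell them it is still a candidate JNK target. MMP-13 would show that the construct works, but I would have replaced only one isoform. In cultured pancreatic cancer stem-like cells, JNK1 and JNK2 divide the work, with Sox2 relying mainly on the first and survivin on the second. In tendon cells, that is a possible explanation I need to test.

The experiment that matters most is separate knockdown of JNK1 and JNK2, using siRNAs matched to the horse transcripts beside a nontargeting control. I'll blot MMP-13, tenascin-C and both kinases. The kinase bands tell me whether each knockdown is selective, and the other bands tell me which isoform each protein needs.

Next comes the shared upstream route. I'll use two siRNAs each against the glucocorticoid receptor and MKP-1, with and without steroid. Borrowing the pancreatic schedule, I'll add 1 μM dexamethasone 24 hours after transfection, treat for 6 days, and transfect again 4 days after the first round. If tenascin-C is controlled through that route, either knockdown should weaken its fall.

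I also want the whole family inhibited without steroid. Separate cultures get 20 μM SP600125 or 7.5 μM AS602801 for 6 days. I need both because kinase inhibitors can hit other targets. A protein that needs JNK should drop with each.

Even a clear dependence on JNK2 wouldn't prove that the steroid acts through it, since MKP-1 also dephosphorylates ERK and p38. The first thing to try for that question is active JNK2 during treatment. Should neither single knockdown move tenascin-C, I'll try the two together.

I'll order the siRNAs with the JNK1 plasmid. If the work is divided, I expect tenascin-C to drop mainly with JNK2 knockdown, and on that result I'll set up the JNK2 rescue.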